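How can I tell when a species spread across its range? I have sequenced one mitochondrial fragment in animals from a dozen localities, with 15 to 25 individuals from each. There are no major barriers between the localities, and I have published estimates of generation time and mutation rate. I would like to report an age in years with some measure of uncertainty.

Best answer: Fit Arlequin's spatial expansion model at every polymorphic locality with ten or more sequences, but look at the curves before trusting its time parameter, τ. The model expects pairwise differences to peak at zero and at one other value. Given two nonzero peaks, it tends to follow the dominant one and can still pass its test, so localities with identical histories get very different ages.

Overlay observed and fitted distributions to see what was ignored. Then pool the localities, since any one can lose a peak by chance. Check that pooled peaks recur locally, because structure creates peaks too.

With one consistent, well-fitted peak, use τ and its bootstrap interval. With two, don't average. Simulate single and successive expansions in a spatial coalescent program, matching your sampling, and compare your curves with the mean and 95% envelope of 1,000 replicates.

Each supported peak's age is mode × g/(2μL), for generation time g in years, per-site, per-generation rate μ and length L. Two-expansion dating is thinly tested, so check for contact zones and seek nuclear confirmation.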